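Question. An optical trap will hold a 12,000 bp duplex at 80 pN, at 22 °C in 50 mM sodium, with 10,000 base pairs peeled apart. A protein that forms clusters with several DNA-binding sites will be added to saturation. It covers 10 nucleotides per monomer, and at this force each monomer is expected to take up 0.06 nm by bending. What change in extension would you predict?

Model answer. Multiplying 1,000 monomers by 0.06 nm gives 60 nm, but treats the tether as one chain when it contains two, only one of them taut. Cross-links between a taut chain and a relaxed one can hand over as much as half the tension, and elastic stretch is lost accordingly.

The clusters could cross-link the peeled strand to its loaded partner. Such bridging probably occurs with some proteins, though multiple binding sites do not guarantee it. The 60 nm estimate may therefore be far too low, and anyone attributing the excess to bending would infer a much sharper bend than exists.

The prediction must include the shortening that load sharing produces with neither strand compacted. Single-stranded DNA extends about 0.60 nm/nt at 80 pN and 0.55 nm/nt at 40 pN, so complete coupling removes 0.05 × 10,000, or about 500 nm. Expect roughly 60 nm without coupling, 500 nm or somewhat more with complete coupling, and intermediate values if it is partial. To test the bending figure itself, use a tether whose complement has been removed by exonuclease, keeping force, buffer and saturation the same. If the figure is right, that tether should shorten by only 0.006 nm/nt.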